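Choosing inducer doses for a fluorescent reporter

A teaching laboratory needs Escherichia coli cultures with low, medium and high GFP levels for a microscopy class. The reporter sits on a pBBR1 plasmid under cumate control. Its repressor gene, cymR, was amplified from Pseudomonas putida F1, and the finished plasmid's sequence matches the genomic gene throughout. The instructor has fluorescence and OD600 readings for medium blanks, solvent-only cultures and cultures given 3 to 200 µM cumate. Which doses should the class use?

Read the doses from an ordinary induction curve. For each well, calculate expression as (fluorescence − blank fluorescence)/(OD600 − blank OD600). Average the replicates and plot them against cumate on a logarithmic axis, showing the solvent-only value separately. If output is still rising at 200 µM, extend the series. Choose one dose just above baseline, one halfway up and one near the plateau, then confirm that the cultures look different at a fixed microscope exposure.

Some cumate plasmids deserve a change of repressor before this work begins. The evolved protein CymR^AM carries S110G and A171V, which raise uninduced expression and narrow the graded range on pBBR1, even in E. coli. When those properties matter, the remedy is to restore both wild-type residues while retaining the engineered P_CymRC promoter and codon-optimized gene.

The instructor's gene, however, matches native cymR, so it already encodes serine 110 and alanine 171. There is nothing to revert. Use the plasmid as built, and grow the class cultures with the same medium and induction time used for the curve.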